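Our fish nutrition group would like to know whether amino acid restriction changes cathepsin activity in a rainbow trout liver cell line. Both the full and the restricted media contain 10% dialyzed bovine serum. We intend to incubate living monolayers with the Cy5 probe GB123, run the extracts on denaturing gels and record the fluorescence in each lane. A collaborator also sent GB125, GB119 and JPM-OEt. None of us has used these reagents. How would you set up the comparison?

Your cells come from trout, but your medium supplies bovine albumin, which dialysis retains. Non-quenched Cy5 cathepsin probes can label it with no warhead reaction and stay with it through electrophoresis. Anticipate strong fluorescence at about 66 kDa from GB123 and the unreactive amide GB125 alike, and little from quenched GB119. Recording whole lanes would let differences in serum carryover pass for a nutritional effect.

Begin with a pilot in both media. Expose cultures to 50 µM JPM-OEt or 0.1% DMSO for an hour, then to each probe at 1 µM for four hours. Include unlabeled cells, wash all cultures alike and scan from top to bottom. These conditions may need adjusting for trout.

Mammalian cathepsins B and L run at roughly 24–35 kDa, but let the controls identify your bands. Integrate only those that the inhibitor reduces and GB125 leaves dark. Albumin should resist the inhibitor. Avoid relying on GB119 alone, as it may overlook cathepsin B.

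The evidence is narrow, so confirm the GB125 pattern in your line before comparing diets.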